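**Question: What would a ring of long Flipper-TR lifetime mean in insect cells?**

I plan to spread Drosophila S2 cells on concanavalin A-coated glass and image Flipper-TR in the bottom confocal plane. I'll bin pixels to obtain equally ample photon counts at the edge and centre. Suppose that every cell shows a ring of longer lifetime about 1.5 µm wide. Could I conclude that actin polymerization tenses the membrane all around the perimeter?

**Best answer**

Most people would worry about poor fits at a dim edge, but your photon counts take care of that. I would ask what else occupies the region you are sampling. When a method pools adjoining compartments, properties of one get attributed to the other. Cell fractionators meet this when tiny vesicles remain in a supernatant and their contents are scored as free cytosolic protein.

Your "supernatant" is the optical slice, which at the outline probably contains unattached membrane curving upward as well as the adhered surface. You could therefore overstate actin's contribution, or infer one that isn't there.

In mammalian cells on glass, adhered membrane reads about 0.25 ns shorter than free membrane. They show a 1–2 µm rim even at still or retracting edges, and it survives actin arrest. Protrusion adds a roughly linear decline beyond it, over about 10 µm.

For S2 cells this is a suspicion, so check. Compare the bottom membrane with upper plasma membrane about 3 µm higher. Then profile shape-matched, actin-arrested cells, confirming that the drugs stop their edges moving. An adhesion-related ring should persist. Subtract that profile, and attribute to actin only the remaining gradient, following it as far inward as cell size allows.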